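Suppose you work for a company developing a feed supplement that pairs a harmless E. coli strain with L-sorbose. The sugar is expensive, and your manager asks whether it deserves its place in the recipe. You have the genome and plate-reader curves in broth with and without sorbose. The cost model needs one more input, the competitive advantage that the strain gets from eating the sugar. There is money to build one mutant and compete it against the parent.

That purchasing decision rests on whether your mutant has really stopped eating. Many of you would remove the transporter genes sorAM. But sorbose enters through a phosphotransferase system, and those systems overlap in what they carry. Cells lacking sorAM can keep growing on it, probably by another entrance. Your competitors might tie, and the company would drop a useful ingredient.

So first draw the pathway and ask what else in the genome could do each job. Pick the earliest dedicated enzyme with no likely replacement. Here that means an in-frame deletion of sorE, the gene for sorbose-1-phosphate reductase. The following enzyme, SorD, has a counterpart in sorbitol metabolism.

Second, prove the block, because the evidence for this choice is narrow. Wash the cells and offer only sorbose, with the parent and a no-carbon culture alongside. Wait about 72 hours, since slow growth may stay hidden for two days.

Third, look for the opposite error. Your mutant still imports sorbose and may suffer for it, perhaps because sugar phosphate builds up. That would oversell the ingredient as food. Grow both strains in replicate broths and calculate R, the area under the curve with sugar divided by the area without. You want the mutant near one. Clearly above one, especially with acidification, suggests that it still eats. Clearly below one means inhibition.

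Fourth, if you see inhibition, try a range of concentrations, seeking one that feeds the parent and leaves the mutant unharmed.

Fifth, check that glucose growth is normal and that restoring sorE restores sorbose growth.

Finally, compete the pair with and without sorbose, providing another carbon source so both can grow. Divide the final mutant-to-parent ratio by the starting ratio. Without sorbose, expect about one. With sorbose, you have your model's input for those conditions. If inhibition persisted, tell your manager that this number combines nutrition with sensitivity and overstates the feeding benefit.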